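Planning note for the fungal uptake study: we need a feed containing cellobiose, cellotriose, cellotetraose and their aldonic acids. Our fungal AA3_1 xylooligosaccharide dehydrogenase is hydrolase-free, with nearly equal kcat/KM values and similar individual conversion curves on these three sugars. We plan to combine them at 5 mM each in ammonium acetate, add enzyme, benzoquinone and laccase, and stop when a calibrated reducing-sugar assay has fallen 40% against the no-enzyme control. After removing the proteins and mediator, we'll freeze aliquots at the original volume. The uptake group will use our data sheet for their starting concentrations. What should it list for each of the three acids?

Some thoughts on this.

The tempting entry is 2 mM each, since 40% of 15 mM is 6 mM and the sugars behave alike separately. The total seems reasonably secure. Without hydrolase you shouldn't gain reducing ends, and oxidation at C1 removes one per molecule. Hydroquinone could interfere with the assay, but laccase should keep it low in an aerated reaction, and the initial lactones hydrolyze to acids with time.

Dividing that total by three is less secure. For simple competition at one site, relative rates follow kcat/KM times concentration, which does predict equal shares. But your constants and curves all come from single sugars. Matching conversion curves could mainly reflect a shared limit, such as enzyme reoxidation or oxygen supply to the laccase, and so say little about which sugar wins in a mixture. The prediction then rests on apparent constants holding at 15 mM total sugar, with products accumulating and no secondary binding that favors one chain length.

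Would you notice if that failed? A mixture containing 2, 2 and 2 mM acids and one containing 4, 1.5 and 0.5 mM could give much the same reducing signal. Mediator removal could also lose the chain lengths unequally, especially with a carbon adsorbent, and restoring the volume wouldn't correct that. Either error would pass straight into the uptake group's calculations.

Equal shares remain a reasonable planning estimate, but I am not sure enough of them to report them as starting concentrations. The sheet should list a measured value for each acid. Run one thawed, finished aliquot by anion exchange chromatography or LC-MS, quantifying all three acids and their parent sugars against standards. Until then, write that total acids are nominally 6 mM before cleanup and individual concentrations are undetermined.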